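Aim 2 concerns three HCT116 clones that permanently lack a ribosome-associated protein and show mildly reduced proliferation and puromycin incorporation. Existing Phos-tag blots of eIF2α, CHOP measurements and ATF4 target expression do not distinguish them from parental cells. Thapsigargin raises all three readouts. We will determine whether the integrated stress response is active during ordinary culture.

Our primary endpoint will be ATF4 translation, because the existing markers can miss sustained, slight activation despite responding to thapsigargin. Cells will carry RFP controlled by ATF4's upstream open reading frames and GFP expressed from a duplicate promoter. On four flow cytometry days, we will calculate R as median per-cell RFP/GFP divided by the same-day parental vehicle median. A positive call requires R reproducibly above 1 across clones, reversed by both ISRIB (500 nM, 24 hours) and restoring the protein. No validated threshold exists, so we will report between-day variability and each color separately.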